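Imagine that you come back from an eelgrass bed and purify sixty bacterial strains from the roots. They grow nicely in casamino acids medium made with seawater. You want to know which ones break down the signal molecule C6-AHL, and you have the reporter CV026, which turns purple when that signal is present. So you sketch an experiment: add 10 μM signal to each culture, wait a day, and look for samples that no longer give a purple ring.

Now, what would happen in a tube you forgot to inoculate? You might well lose the ring there too. This medium can wipe out the response all by itself, and then you would announce sixty degraders. Perhaps alkalinity opens the lactone, or perhaps something disturbs the reporter. That hasn't been settled, so don't count on adding buffer to rescue you.

Let the bacteria grow where they are happy, but let them meet the signal in phosphate-buffered saline, or PBS. Spin down half a milliliter of turbid culture, take off every drop, and rinse the pellet. Add half a milliliter of PBS with 10 μM C6-AHL and shake overnight at 30°C. Carry along two tubes of cell-free PBS, one with signal and one without. Next morning, make sure the pH is under 7.5, put the supernatants on CV026, and give the plates a day.

Which well do you read first? You read the cell-free one with signal. Only when that is strongly purple does a missing ring give you a candidate to check with boiled cells and mass spectrometry.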